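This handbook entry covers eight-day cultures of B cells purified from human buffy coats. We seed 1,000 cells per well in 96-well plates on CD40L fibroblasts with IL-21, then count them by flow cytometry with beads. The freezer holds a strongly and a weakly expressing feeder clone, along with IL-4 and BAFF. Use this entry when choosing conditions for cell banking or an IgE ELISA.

1. Withhold IL-4 unless you need IgE. Although often added for survival, it can lower viability and yield here at only 1 ng/mL. For banking, use 10 ng/mL IL-21 alone, since BAFF contributes little.
2. For IgE, thaw the weak clone, because strong CD40L amplifies the harm from IL-4 during the first week.
3. Plate about 4,000 of these feeders per well, since a sparse layer limits expansion.
4. Add IL-4 to IgE wells at setup only, testing upwards from 0.1 ng/mL, and refeed with IL-21. Higher doses buy IgE at the expense of cells.
5. Verify the ranking, because it rests on few clones and donor variation is uncertain. Cross clone, density and IL-4, including zero, in randomised replicates from several donors. Measure live counts, viability and IgE.
6. Fit y = b0 + b1·A + b2·B + b12·A·B, coding IL-4 (A) and expression (B) as ±1. A negative b12 reveals antagonism that overall averages conceal.
7. Confirm the recipe with new buffy coats before promising cell numbers, as yields can differ.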